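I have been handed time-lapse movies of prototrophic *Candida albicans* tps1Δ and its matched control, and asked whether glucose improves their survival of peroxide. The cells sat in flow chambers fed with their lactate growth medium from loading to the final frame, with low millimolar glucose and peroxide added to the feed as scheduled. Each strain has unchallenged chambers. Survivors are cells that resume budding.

With this mutant, I would worry if cells were diluted from medium into PBS before scoring. That can kill them, apparently osmotically, and unequal losses between treatments would persist after normalization. But these cells stayed in their growth medium throughout and were scored where they sat, so that source of death is absent.

I will score the movies as usual. For each chamber, I will divide the cells that resume budding by those present at challenge, normalize to unchallenged chambers, and compare glucose with no glucose at the same dose within each strain.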